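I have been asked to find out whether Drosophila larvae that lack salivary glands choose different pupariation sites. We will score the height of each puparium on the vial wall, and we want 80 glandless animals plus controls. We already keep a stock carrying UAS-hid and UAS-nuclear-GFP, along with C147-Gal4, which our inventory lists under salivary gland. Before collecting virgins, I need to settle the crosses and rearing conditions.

The decision that matters most is the driver, and I will use GawB-derived hsp70-Gal4 with no heat shock. It is constitutively active in the glands through all three instars, with no reporter signal detected elsewhere. C147 is handy, but with UAS-hid it leaves no surviving larvae, as do AB1, T155 and 34B. They probably also express in vital tissues, so extra vials are unlikely to give me any puparia.

1. I will order the line and check that its construct is GawB-derived, since other heat-shock drivers may differ. A third-chromosome insertion is known to work.
2. I will cross it to UAS-nuclear-GFP and check that only the glands fluoresce in each instar at our rearing temperature.
3. I will then cross it to our stock carrying hid and the reporter.
4. Everything stays at 25°C from egg laying to pupariation. Even during handling I must stay below 30°C, because heat stress can switch Gal4 on throughout the body.
5. Both groups get fresh paste of roughly equal parts dry yeast and water, kept moist. The glands are thought to lubricate food, and glandless larvae can pupariate on a soft diet.
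6. I will confirm that living hid larvae have no detectable glands, while reporter-only controls have obvious ones. Green nuclei elsewhere would signal unwanted induction.
7. A pilot will give me the fraction p of hatchlings that pupariate. I will start at least 80/p hatchlings, taking the lower confidence limit for p.

The support for this approach is qualitative. Survival, developmental delay and the timing of gland loss are not established, so I will keep watching the pilot for late puparia. Survival also cannot rule out damage to dispensable tissues, which I must remember before attributing a change in climbing to the glands.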